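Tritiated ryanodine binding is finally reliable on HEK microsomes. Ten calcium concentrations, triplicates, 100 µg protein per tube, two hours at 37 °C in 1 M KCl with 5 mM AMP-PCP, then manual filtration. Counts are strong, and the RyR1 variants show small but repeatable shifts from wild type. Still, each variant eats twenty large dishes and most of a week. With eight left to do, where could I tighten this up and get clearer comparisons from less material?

I'd change the buffer first. Together, 1 M KCl and 5 mM AMP-PCP strongly activate RyR1, probably compressing the differences between variants. Pilot wild type and one variant in 150 to 200 mM KCl, with and without 1 mM AMP-PCP. Counts will fall and equilibration will slow, so check the time course before cutting protein.

Then try duplicates at six calcium concentrations spanning activation and inhibition, using 50 µg if counts allow. That needs a fifth of the material. Include nonspecific blanks and wild type each run, and keep a high-salt pair with near-saturating ryanodine to normalize for expression.

If binding becomes too weak, screen all eight by caffeine dose response in Fluo-4-loaded cells in 96-well plates, saving binding for the interesting ones.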